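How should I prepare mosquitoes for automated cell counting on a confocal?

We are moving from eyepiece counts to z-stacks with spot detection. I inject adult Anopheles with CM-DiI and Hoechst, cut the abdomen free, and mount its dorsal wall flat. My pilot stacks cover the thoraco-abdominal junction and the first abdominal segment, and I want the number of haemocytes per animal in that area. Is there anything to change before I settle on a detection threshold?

Best answer: Change the preparation first, and collect your stacks from uncut mosquitoes. CM-DiI is selective for haemocytes in the intact animal, but removing the abdomen tears flight muscle, which then incorporates the dye. Its fluorescence hides neighbouring cells, so your totals will run low. You cannot assume that optical sectioning, thresholding, rinsing or fixation will recover them.

Inject about 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS, through a small puncture away from the junction. Keep the mosquito alive for 20 minutes at 27°C, then chill it. Secure it with its back facing the objective, its wings aside and no pressure on the thorax. Scan promptly through the dorsal cuticle, use fixed anatomical boundaries, and check detected spots against nuclei where these show.

Deep cells and those under dark cuticle may still escape detection. To learn what your old mounts were costing you, scan some animals whole, dissect them and scan again. Subtract each second count from the first, and look for fibres that have become fluorescent.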